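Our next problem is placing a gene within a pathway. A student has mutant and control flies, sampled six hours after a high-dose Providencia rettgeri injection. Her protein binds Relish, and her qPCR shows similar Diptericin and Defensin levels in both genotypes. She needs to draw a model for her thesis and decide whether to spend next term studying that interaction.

A quick model would show no repression, and might abandon a real inhibitor. Diptericins can overlook derepression entirely in this infection. Defensin, although Imd-specific with Listeria, also takes Toll input with P. rettgeri, which can disguise the loss of a repressor acting on Relish alone. She should first measure Attacin D against infected controls. If only that transcript rises, she can tentatively draw selective repression of Relish-only transcription. Because laboratories have had mixed outcomes, she should also confirm that her assay picks up a known derepressed mutant, such as pirk.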